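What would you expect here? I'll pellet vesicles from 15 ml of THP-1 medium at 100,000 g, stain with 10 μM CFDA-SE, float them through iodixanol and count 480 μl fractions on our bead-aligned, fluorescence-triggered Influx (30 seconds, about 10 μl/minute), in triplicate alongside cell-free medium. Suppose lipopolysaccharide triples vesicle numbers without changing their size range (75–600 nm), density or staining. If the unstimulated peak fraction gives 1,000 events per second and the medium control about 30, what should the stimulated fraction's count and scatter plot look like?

The obvious expectation is that the vesicle signal triples while the background stays put. Subtracting 30 leaves 970 events per second, so the stimulated fraction should give 3 × 970 + 30, or about 2,940.

What could undo that is several vesicles crossing the laser together. They would register as one brighter event, so the count would fall short and the cloud would shift towards higher scatter and fluorescence. Is the stream crowded enough for that? At 10 μl per minute, you're running about 0.17 μl per second, which puts the stimulated fraction at roughly 18 million detectable vesicles per ml. They arrive about 340 microseconds apart on average, and each pulse lasts only a few microseconds. Taking a rough window of 2 to 5 microseconds, around 1% of events would include a second detectable vesicle. Even with several times as many dim vesicles below the trigger threshold, the focus would be empty most of the time. That is far too little overlap to blunt a threefold difference or visibly move the population.

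So the simple expectation holds. You should see about 2,900 events per second, or roughly 88,000 in 30 seconds against 30,000 unstimulated. The scatter plot should show a cloud with the same position and shape, filled with about three times as many dots.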